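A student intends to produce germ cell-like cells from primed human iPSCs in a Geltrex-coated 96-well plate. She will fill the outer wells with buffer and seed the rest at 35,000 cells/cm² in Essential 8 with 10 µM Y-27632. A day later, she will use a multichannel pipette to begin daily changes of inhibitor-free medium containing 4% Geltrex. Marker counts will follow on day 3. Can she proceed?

Her plan assumes that cells can be held after plating and induced when convenient. That assumption is unsafe for any cell on the verge of a developmental decision, since yesterday's response to a treatment may no longer be on offer today.

For the Geltrex overlay in mTeSR medium, the consequence is established even though its explanation is not. After a 24-hour hold, such cultures develop epiblast-like or amniotic cysts and lack germ cell-like cells, and her Essential 8 wells would probably do the same. She might well decide that the method fails in small wells, when it works there if started on the day of seeding.

The overlay belongs about 2 hours after seeding, or 2.5 hours in this 96-well version, and then gives germ cell-like cells among amnion-like cells. If she seeds at 10:30, she should gently change at 13:00 to Essential 8 with 4% Geltrex, mixed cold. Because the cells are still recovering from dissociation, this mixture must include the ROCK inhibitor Y-27632 at 10 µM. She removes the inhibitor at 10:30 the next day, with the first of her daily overlay renewals.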